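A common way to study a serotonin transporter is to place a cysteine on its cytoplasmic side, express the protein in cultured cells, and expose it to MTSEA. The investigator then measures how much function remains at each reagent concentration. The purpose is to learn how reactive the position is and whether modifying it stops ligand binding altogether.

A high reagent concentration does not guarantee complete modification. For Cys277 of rat SERT in HeLa cells, 10–15 μg/mL digitonin permeabilizes too poorly, and even 5 mM MTSEA removes only about half of binding. With 25 μg/mL, inhibition is complete.

In that system, apply 1 μM to 5 mM MTSEA with 25 μg/mL digitonin for five minutes at 22 °C, then wash. Because uptake is nearly abolished, measure binding: add 10 μM ASP+ for five minutes, wash rapidly three times, and image only membrane fluorescence. Subtract the 10 μM fluoxetine background and normalize to MTSEA-free cells given equal digitonin. Include the parent lacking the cysteine, which is inhibited a few hundred times more slowly. Calculate k = ln(2)/(t × IC50) in seconds and molar units, comparing rates at one detergent dose.

For another position, transporter or cell line, run curves at the current dose and two higher ones, and take the lowest giving maximal inhibition with specific binding preserved. Treat partial inhibition as an access problem until it levels off with both detergent and reagent.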